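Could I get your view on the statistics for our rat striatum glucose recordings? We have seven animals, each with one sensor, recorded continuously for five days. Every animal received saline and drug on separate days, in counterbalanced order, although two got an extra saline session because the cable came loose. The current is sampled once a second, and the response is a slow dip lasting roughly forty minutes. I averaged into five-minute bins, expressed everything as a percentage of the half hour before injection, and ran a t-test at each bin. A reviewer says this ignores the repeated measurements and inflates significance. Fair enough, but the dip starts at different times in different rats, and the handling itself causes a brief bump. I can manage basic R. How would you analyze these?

I'd reduce each session to one number and compare within rats, which answers the reviewer and tolerates different onset times.

1. Keep your normalization, but exclude recordings affected by the loose cable. Average saline sessions if both are usable.
2. Calculate mean percentage change over one window wide enough for early and late dips, perhaps 10 to 90 minutes. Justify it from the drug's kinetics and handling duration, not your significant bins. Saline controls for the bump.
3. Run t.test(drug, saline, paired = TRUE) on the seven pairs, reporting the difference and confidence interval.
4. Plot every rat's traces, describe onset times, and check that including the bump doesn't change your conclusion.

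If the reviewer wants time modeled, use nlme with treatment, time and their interaction, sessions nested within rats, and corAR1 errors.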